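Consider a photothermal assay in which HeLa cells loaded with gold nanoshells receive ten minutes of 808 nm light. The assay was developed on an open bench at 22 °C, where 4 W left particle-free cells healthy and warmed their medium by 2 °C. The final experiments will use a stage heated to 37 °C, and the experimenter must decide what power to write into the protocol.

Adding the measured rise to 37 °C gives an apparently harmless 39 °C, but thermal dose calculated from bulk medium can falsely predict survival. The warmer start can cut tolerated power roughly three- to fivefold, so expect 4 W alone to harm cells. Titrate particle-free wells on the heated stage, beginning at 0.4 W and rising in 0.4 W steps. After 24 hours, compare viability with equally warmed, unirradiated wells, and choose a power below the first decline. The size of the drop rests on limited evidence, so let this titration decide.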